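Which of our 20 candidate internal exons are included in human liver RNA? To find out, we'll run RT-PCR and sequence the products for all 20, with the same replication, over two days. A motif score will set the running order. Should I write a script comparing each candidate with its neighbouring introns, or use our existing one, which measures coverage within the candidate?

Use of a score that ignores the surroundings would normally give me pause. It promotes pseudo-exons in generally favourable regions and demotes real exons that stand out only locally. Comparing each candidate with its flanks separates them better, particularly for silencers.

But a poor ranking costs you an exon only if rank determines what gets tested or believed. Your existing script may well put some candidates in the wrong order, and the consequence is that they get tested a day later. All 20 receive the same assay, which supplies your answer.

Keep the script you have, run the whole set, and call inclusion from the sequenced junctions.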